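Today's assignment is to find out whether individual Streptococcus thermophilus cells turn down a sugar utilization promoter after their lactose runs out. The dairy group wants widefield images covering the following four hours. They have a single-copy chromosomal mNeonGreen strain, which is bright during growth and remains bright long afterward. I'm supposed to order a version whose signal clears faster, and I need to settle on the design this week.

Most people would order an ASV ssrA tag and regard LDD as stable, following E. coli practice. But in S. pyogenes, ASV leaves single-copy mNeonGreen almost invisible, whereas LDD stays visible and roughly halves within three hours of blocking translation. I can't assume that transfers, so I'll put both endings on my species' own tag. First I'll image growing cells against a promoterless control, because decay rates predict brightness poorly. Then I'll block translation and keep the mildest visible variant that fades enough in four hours, even if it's the supposed stable control.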